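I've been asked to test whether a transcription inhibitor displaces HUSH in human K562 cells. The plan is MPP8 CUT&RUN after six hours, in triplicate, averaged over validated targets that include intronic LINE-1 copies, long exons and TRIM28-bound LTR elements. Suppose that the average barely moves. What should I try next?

Before raising the dose, I should notice that a single tag is standing in for a whole entity. When something else carries the tag, the result blends their behaviours. Antibody to Ly6G, meant to remove mouse neutrophils, can also remove eosinophils from allergic lungs, probably directly, and the effects get assigned to neutrophils alone.

My average could similarly blend MPP8 inside HUSH with MPP8 outside it. Gains in one could offset losses in the other, and I'd dismiss a drug that works.

MPP8 does bind independently of HUSH. In mouse stem cells without WDR82, it climbs at TRIM28-bound LTR targets even as HUSH leaves. I only suspect this in K562, so I'll test it.

First I'll divide the peaks by TRIM28 occupancy and repeat family, looking for opposing changes. Then I'll repeat both vehicle and drug conditions with endogenously tagged TASOR, the defining subunit, alongside MPP8. If HUSH is displaced, TASOR should fall, whatever MPP8 does.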